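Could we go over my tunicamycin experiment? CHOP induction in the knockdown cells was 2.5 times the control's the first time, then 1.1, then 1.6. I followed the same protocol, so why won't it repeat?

My best bet is a modest real effect plus ordinary variation. Your three runs average about 1.6-fold on a log scale, but can't yet exclude no effect. I'd check these in order:

1. The baseline may be moving. Untreated CHOP is low and sensitive to confluence and spent medium, so fold induction is noisy. Compare the treated samples directly, normalized only to your reference gene or loading control. If those agree across runs, the baseline is your problem.
2. Knockdown may have varied. Measure it in leftover samples, and if it tracks the effect, use matched early-passage cells or tighten the transfection. Include the treated samples, since some stimuli can restore a silenced transcript, though tunicamycin may not.
3. The stress may have differed. Compare the control's response across runs, because a near-maximal response can hide a difference. Use single-use DMSO aliquots from one tunicamycin lot.

Next time, seed counted cells to reach 60 to 70% confluence and feed them at a fixed time beforehand. Pilot 0.1, 0.5 and 2 µg/mL at 4 and 8 h, then pick a submaximal condition for four or five independent repeats. Analyze paired log values and keep the 1.1 run. Spliced XBP1 will show whether the broader stress response varies too, and if the effect stays erratic, try thapsigargin and a second knockdown reagent.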